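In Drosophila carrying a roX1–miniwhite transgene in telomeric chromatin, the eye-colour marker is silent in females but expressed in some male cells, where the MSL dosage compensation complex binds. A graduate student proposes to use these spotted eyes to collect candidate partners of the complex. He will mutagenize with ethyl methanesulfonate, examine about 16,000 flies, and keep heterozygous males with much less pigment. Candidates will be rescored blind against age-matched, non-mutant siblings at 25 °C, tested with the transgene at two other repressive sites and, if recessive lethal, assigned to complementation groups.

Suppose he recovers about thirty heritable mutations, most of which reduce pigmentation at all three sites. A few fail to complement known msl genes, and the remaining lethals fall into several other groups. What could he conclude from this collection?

Let's go through what each ingredient does besides its intended job, starting with the repressive chromatin. It supplies our white background, but it also lets a mutation whiten eyes by strengthening silencing. Three repressive sites remove quirks of one insertion without wholly excluding this. Could such mutations swamp the collection? They would have to act strongly as heterozygotes and at all three sites, whereas telomeric and pericentric silencing respond to substantially different modifiers. Some general modifiers may get through, but recovering known msl genes shows that the screen detects a halved dose of real components. We should expect some contamination of a useful list.

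Next, miniwhite needs transcription and pigment machinery to give us colour. Most ordinary eye-colour mutations are recessive, so scoring heterozygotes largely avoids them, although a dose-sensitive transcription factor could still appear. Age and temperature also affect pigment, but matched siblings at 25 °C cover those.

Finally, ethyl methanesulfonate leaves several lesions on a chromosome, so the lethal we map need not be the mutation that lightens the eye. That matters for a group with one member. It is much less plausible when independently isolated modifiers repeatedly fall into the same lethal group.

He can therefore conclude that the screen works and has yielded what he wanted, a collection of dominant, largely site-independent modifiers of an MSL-dependent reporter. It includes known components, and the other groups are credible candidate partners, especially those with several alleles. Calling any one of them a dosage compensation factor or a physical partner is the next stage. For that, we would map it, check that it spares MSL-independent white reporters, both variegating and euchromatic, and look for male-specific genetic interactions or altered X-linked expression.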